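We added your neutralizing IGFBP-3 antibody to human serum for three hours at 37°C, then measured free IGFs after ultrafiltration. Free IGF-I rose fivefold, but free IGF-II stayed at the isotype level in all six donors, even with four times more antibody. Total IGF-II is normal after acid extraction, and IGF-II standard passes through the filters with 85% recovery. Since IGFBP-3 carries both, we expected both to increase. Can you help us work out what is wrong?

Probably nothing is wrong with your assay. The likeliest explanation is that IGF-II is released but recaptured, particularly by IGFBP-6, which strongly prefers it to IGF-I. IGFBP-2 and soluble IGF-II receptor can also contribute. These complexes stay above the filter, so more antibody would not help. The other possibility is that our antibody leaves IGF-II on IGFBP-3. A neutralizing antibody can release one ligand without releasing another, even when their sites overlap, so IGF-II needs its own test. Either way, the flat result does not mean that IGFBP-3 carries little IGF-II.

I would check in this order:

1. Test release in buffer containing 0.1% BSA. Preincubate about 10 nM IGF-II with 20 nM IGFBP-3 for an hour, then add antibody or isotype and follow your usual protocol, with IGF-I in parallel. Adding antibody first would test only prevention of binding. If only IGF-I is freed, you need a different clone, checked the same way.
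2. If both are freed, add 20 nM IGFBP-6 to the same mixture. Selective loss of free IGF-II would reproduce your serum result.
3. Confirm in serum by depleting IGFBP-6, alone and with IGFBP-2, before adding the antibody. Include a mock depletion. Alternatively, immunoprecipitate these proteins after treatment and look for increased bound IGF-II.

Keep ultrafiltration at 37°C and pH 7.4, since both affect binding.

If your aim is to measure how much IGF-II is carried by IGFBP-3, immunoprecipitate with a non-neutralizing IGFBP-3 antibody, acid-extract the pellet, and assay that. This needs no displacement by the antibody and avoids recapture altogether.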